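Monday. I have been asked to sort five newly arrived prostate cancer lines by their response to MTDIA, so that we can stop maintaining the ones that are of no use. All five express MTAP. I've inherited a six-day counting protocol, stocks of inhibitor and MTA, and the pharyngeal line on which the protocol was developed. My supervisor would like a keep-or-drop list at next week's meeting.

What would justify writing "drop"? Six days suits the pharyngeal cells, but mine could be flat then and inhibited at nanomolar doses by day 12. They may initially buffer the accumulating MTA, perhaps by making more MTAP. Neither extra replicates nor a good positive control would expose that delay. I'll tell my supervisor that anything flat next week is unresolved.

So I need at least 12 days. I'll titrate widely upward from 1 nM, with 0, 10 and 20 µM MTA and matching inhibitor-free wells. The supplement matters because the cells' own MTA escapes into the medium. Everything gets refreshed every other day. Every fourth day I'll count a small sample and replate the rest with more room, so that controls keep dividing.

My IC50 will be the dose that halves viable counts against the MTA-only control, after allowing for sampling losses. I'll label each with its day and MTA concentration, and repeat erratic ones.

Twelve days rests on very few lines, so I'll extend if the values are still sliding. Only lines that never respond get dropped.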